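In monoclonal antibody scans of DNA-barcoded peptides made by in vitro translation, introducing a single cysteine into a cysteine-free peptide can lower enrichment wherever it is placed, even outside the epitope. Anyone who assumes that flanking changes are neutral risks mistaking this loss for an antibody contact, and a gain in signal from dimerisation shouldn't be assumed either. Other flanking substitutions can shift Z scores widely without a consistent direction by amino acid.

Disulfide formation is a possible explanation. Alternatively, cysteine may leave fewer DNA tags carrying usable peptide, through poorer translation or other thiol reactions. Buffer-only controls correct for tag abundance and do not remove the effect. In any display assay, enrichment depends on probe quality, presentation and recovery as well as binding, so one changed score cannot identify a contact.

The pattern holds in PepSeq for two unrelated epitopes in 30-residue GroEL peptides, linked to their tags through puromycin and captured with mouse antibodies on protein G. Expect a cysteine loss as your first guess under this protocol. It could vanish or reverse with different probe chemistry or redox conditions, and it isn't established for peptides that already contain cysteine. Other antibodies may also show trends for other amino acids. In a similar system, simply include a few flanking cysteine controls and require several different substitutions to support each contact. Do not import a correction factor or remove native cysteines on this basis.

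If your conclusion hangs on cysteine variants, compare cysteine with serine, alanine and wild type at about five positions well outside the epitope, in triplicate. If cysteine behaves like the others, analyse it normally. If it is consistently lower or higher, treat it separately and exclude it from contact calls.

If you need to recover lost signal, the first thing to try is reducing and thiol-capping the probes, removing the reagents before adding antibody and running untreated probes alongside. Rescue implicates thiol chemistry. Otherwise, check probe yield and measure binding to synthetic peptides.

The usual approach remains right for locating a linear epitope from a run of enriched overlapping peptides. It is also right to call a position critical when most chemically varied substitutions abolish binding. One workable recipe is to test all 19 substitutions at each position in triplicate and require a mean Z below 5 for at least 12 of them, starting from a parent that scores well above that threshold.

Call a position critical when varied substitutions agree. If only cysteine lowers the score, do not call a contact.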